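In musculoskeletal simulations of symmetric two-handed lifting, modelling hand forces from box mass inflates most lumbar force peaks at pickup and placement by up to about a quarter, compared with measured hand forces. It also shifts them towards the start or end of handling by up to about a tenth of the phase. Measure hand forces when peak size or timing matters. Results differ between labs, so check your setup (step 4) before trusting a modelled peak.

The usual shortcut adds half the box mass to each hand, giving the force F = −(m/2)(a − g), where m is box mass, a the hand's acceleration and g the gravity vector. It likely fails because it applies full weight while the surface still carries some, although missing hand moments or grip forces may contribute. Welding a box model to the hands does no better.

The shortcut works well in the middle half of handling, with L5/S1 errors around 0.1–0.2 kN. A low-shelf pickup peak, sometimes the task maximum, can also come out right. Expect table-height peaks to be roughly 20–25% too high and low-shelf placement about 10% too high.

These sizes apply to simulated resultant force in the OpenSim lifting full-body model, with paced handling of a 15 kg box, and are not correction factors. Check before relying on them across people, loads, speeds or models, or on the shortcut for holding, carrying or asymmetric tasks.

1. Record body markers, box markers and ground reactions together. When peaks matter, fit six-axis load cells to the handles.
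2. Transform the measured forces, moments and application points into laboratory coordinates. Apply them as external loads without also adding the box's mass.
3. Identify pickup and placement from the box's vertical trajectory, remembering that first movement need not mean full hand support. Divide each phase into quarters and extract early and late peaks separately.
4. If you use the shortcut, plot the vertical pelvis residual (the artificial force balancing the model) alongside L5/S1 force for a few trials, marking surface contact. If the residual exceeds 5% of peak net external force at a spinal peak, treat that peak as unverified and compare it with instrumented-handle trials.
5. Report the maximum residual alongside its root-mean-square value, which can hide spikes. A spike signals inconsistency without sizing the spinal error, and a low residual leaves hand moments and horizontal forces unchecked.
6. If the check fails and load cells are unavailable, first try excluding surface contact from the analysed window. This may remove real peaks, so do not report what remains as the task maximum.

By default, measure hand forces for pickup and placement peaks, and keep the shortcut for mid-lift loads.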